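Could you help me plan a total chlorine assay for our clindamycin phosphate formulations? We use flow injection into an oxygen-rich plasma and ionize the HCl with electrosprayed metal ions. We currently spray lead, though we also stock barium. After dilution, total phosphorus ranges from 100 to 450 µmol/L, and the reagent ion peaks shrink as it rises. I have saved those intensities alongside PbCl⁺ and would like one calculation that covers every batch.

Build the calculation on measured chlorine response. Scaling by the reagent ions would overcorrect, since with lead and phosphorus they lose roughly three times as much intensity as PbCl⁺ does. The likely reason is that their product, PbH₂PO₄⁺, remains able to ionize HCl.

1. Stay with lead. Its first aqueous chloride formation constant has log K above 1 and exceeds that for nitrate, a useful sign of gas-phase selectivity. Barium is unselective and more easily suppressed.

2. Inject one chlorine concentration across your phosphorus range. At each level, record S, the response relative to a phosphorus-free standard, and f, the fraction of original reagent ions left, including hydrates. Look for new lead-containing ions too.

3. Fit S ≈ f + α(1 − f), where α is the converted ions' apparent relative reactivity. Expect something near 0.7, but fit your own, as this approximation is unvalidated.

4. Subtract the blank, since lead salts can carry chloride, and divide each result by its S.

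5. Confirm by spiking real formulations. Keep phosphorus below about 500 µmol/L, beyond which the behavior is untested.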